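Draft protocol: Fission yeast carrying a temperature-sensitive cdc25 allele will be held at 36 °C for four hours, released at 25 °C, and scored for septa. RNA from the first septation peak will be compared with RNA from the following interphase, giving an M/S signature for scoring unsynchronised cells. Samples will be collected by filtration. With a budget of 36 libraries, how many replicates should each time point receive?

Comments: Both time points are chosen by appearance, directly after an imposed arrest. A first cycle can carry the marks of that arrest, and transcription often precedes the structure being scored. Replicating a mislabelled sample only makes the wrong answer more precise.

Here the warm block could disturb expression, and septa appear after mitosis. You could lose early mitotic genes, gain recovery genes, and misclassify cells accordingly.

In cold-shocked Dictyostelium, centring on the first division can even invert the signature, with the shock probably partly to blame. M/S genes there are better taken at 5–7 hours, before the second division, against growth at 3 hours. Whether your yeast needs a similar shift has to be checked before you allocate replicates.

1. Spend about 18 libraries on one course, sampled every twenty minutes through two divisions.
2. Bin genes by peak time, and test the bins against M/S and growth markers from independently clustered unsynchronised cells.
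3. Choose windows by overlap, using the approach to the second division if it matches better, even with poorer synchrony.
4. Spend the other 18 on six independent cultures, each sampled twice in that window and once during growth.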